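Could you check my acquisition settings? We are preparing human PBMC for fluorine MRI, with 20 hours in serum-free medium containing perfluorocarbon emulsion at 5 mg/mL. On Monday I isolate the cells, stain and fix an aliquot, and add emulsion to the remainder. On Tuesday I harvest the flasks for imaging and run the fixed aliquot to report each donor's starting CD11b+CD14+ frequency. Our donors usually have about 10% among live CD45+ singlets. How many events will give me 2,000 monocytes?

You can calculate this directly from your usual frequency: 2,000 / 0.10 gives 20,000 live CD45+ singlets.

A much larger allowance is needed when monocytes are counted after a night in perfluorocarbon emulsion, because their measured frequency can fall to around a tenth of that in unlabeled cultures. Your aliquot is stained and fixed before the emulsion goes in, and you are reporting starting composition. Labeling cannot affect that tube, so the ordinary plan holds.

Allow a twofold margin for donor variation, which brings the budget to 40,000 live events. Then divide by viability and by the fraction of cells you normally retain through staining and gating. If those are 0.95 and 0.50, you need about 84,000 cells, so staining 100,000 or more will do.

Use a fixable viability dye before fixation. On Tuesday, gate live CD45+ singlets and stop acquisition at 2,000 CD11b+CD14+ events. Report the percentage as measured, and describe it as the frequency before labeling so that nobody takes it for the composition of the imaged cells.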